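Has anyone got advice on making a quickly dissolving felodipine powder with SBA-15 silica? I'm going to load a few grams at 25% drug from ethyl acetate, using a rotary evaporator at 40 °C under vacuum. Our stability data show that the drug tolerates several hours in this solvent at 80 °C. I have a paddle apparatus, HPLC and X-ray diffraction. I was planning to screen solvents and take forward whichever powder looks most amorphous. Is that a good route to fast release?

The usual approach is to hold the evaporator settings fixed and screen solvents by crystallinity, but that leaves a potentially larger influence untested. In some drug-loaded mesoporous silica, cool vacuum evaporation gives much slower release than atmospheric boiling. Nearly amorphous powder can also release slowly, so diffraction cannot choose the winner for you.

A benefit from boiling has not been established for your drug and carrier. Since your drug tolerates the heat, run this comparison before the solvent screen.

1. Prepare one suspension at your intended loading and divide it in two while it is well mixed, so that both portions have the same composition.

2. Evaporate one portion at 40 °C under vacuum. Evaporate the other at 77 °C, vented to the atmosphere, until no liquid is visible. Use the same rotation speed, such as 50 rpm.

3. Dry both alike, for example below 10 mbar for 30 minutes. The boiled portion should see vacuum only at this stage.

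4. Measure dissolution in triplicate at equal drug doses. Choose non-sink conditions suited to felodipine, so that the medium has no large excess of capacity to dissolve it. Sample from 5 to 120 minutes, because an early peak can be followed by a fall.

5. At each time point, take the difference between the two mean percentages released. Square these differences and average them to get D. Then calculate f2 = 50 log10[100/√(1 + D)]. Values under 50 indicate different profiles.

6. If the boiled powder is faster and f2 is under 50, adopt boiling. Measure both release and crystallinity again after storage, since release can decline with little change in crystallinity.

7. Otherwise, keep the cool process and go on to vary solvent or loading.

If you can only make one batch, start with atmospheric boiling and save the vacuum for final drying.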